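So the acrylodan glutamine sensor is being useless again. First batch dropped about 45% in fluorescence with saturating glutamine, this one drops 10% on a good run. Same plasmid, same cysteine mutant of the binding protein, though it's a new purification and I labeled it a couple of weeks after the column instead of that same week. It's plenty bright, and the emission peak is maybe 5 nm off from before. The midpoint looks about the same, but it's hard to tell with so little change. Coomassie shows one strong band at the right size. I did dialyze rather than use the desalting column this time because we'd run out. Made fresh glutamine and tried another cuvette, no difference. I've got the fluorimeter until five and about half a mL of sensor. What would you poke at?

I'd bet on fluorescence from dye that isn't on your cysteine. Thiols can oxidize over two weeks, and dialysis removes hydrophobic acrylodan poorly. A similar midpoint fits some good sensor under a bright background.

1. Check for noncovalent dye first. Run a few µg on SDS-PAGE with and without DTT, beside the old batch if any remains, and image under UV before staining. Fluorescence at the front means free dye, and a dimer only without DTT means oxidation. Meanwhile, wash 100 µL several times in a centrifugal concentrator, or on nickel resin if it's His-tagged, and retest. A bigger percentage drop means cleanup is your fix.
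2. If the fluorescence stays with the protein, suspect labeling at lysines, especially after a long reaction above pH 8. A fluorescent dimer that DTT splits points the same way, since its cysteines were tied up. That needs a fresh labeling.
3. Glutamine carried through purification could leave the sensor mostly closed. Overlay normalized spectra, and suspect this if the new batch without glutamine resembles the old one saturated. Dialyzing from 6 M guanidine to refold it should strip the ligand.

For the next batch, reduce with 10 mM DTT for 30 minutes and confirm monomer on a nonreducing gel. You can use 1 mM TCEP if it passes that check, but some cysteine dimers may resist it. Desalt thoroughly, since DTT consumes dye, and label immediately with a three- to fivefold dye excess at pH 7 to 7.5, overnight in the cold. Quench and use a desalting column. Save half of today's sample for comparison.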